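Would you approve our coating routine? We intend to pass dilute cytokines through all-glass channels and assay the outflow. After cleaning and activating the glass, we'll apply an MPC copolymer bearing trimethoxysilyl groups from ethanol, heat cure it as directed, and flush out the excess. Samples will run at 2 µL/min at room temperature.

Loose polymer reaching the assay would be most people's worry, but your flush removes the excess. A subtler question is how a coating holds when its solvent can't penetrate the wall. Lipidure-CM5206 applied from ethanol can leave PDMS adsorbing protein as though untreated. There, 0.5 wt% in 1:9 ethanol/chloroform by volume gives durable blocking, probably because swelling traps the chains.

That difficulty requires a polymer that depends on physical anchoring. Yours carries silane groups, which condense with the hydroxyls on activated glass and bind it covalently. It has no need to enter the wall, and chloroform wouldn't swell glass anyway. Ethanol is a standard solvent for this chemistry, so coat, cure and flush as planned.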